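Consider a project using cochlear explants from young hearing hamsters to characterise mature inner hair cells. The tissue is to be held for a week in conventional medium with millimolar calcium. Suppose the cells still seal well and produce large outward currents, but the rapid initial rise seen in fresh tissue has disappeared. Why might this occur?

This pattern suggests regression. Apical cells in young post-hearing gerbil explants lose fast BK current while keeping slow current. There, millimolar calcium suppresses the resting transduction that helps maintain BK, and explant stress may contribute. The same explanation is plausible but unconfirmed in hamsters.

Compare acute tissue with final-day untreated cultures, measuring BK near −25 mV at 1.0 ms and seeking immature I_K1 with hyperpolarising steps from −64 mV. If regression is confirmed, shorten the culture or try about 40 µM calcium, which delays the loss in gerbils. Use acute tissue if neither preserves maturity.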